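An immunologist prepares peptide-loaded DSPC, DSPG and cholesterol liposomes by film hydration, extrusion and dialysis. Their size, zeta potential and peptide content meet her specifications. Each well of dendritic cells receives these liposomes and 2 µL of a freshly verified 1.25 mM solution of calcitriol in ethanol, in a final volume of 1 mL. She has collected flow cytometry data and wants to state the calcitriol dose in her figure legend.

Data like these arise when cells receive an antigen in particles and a drug as a separate addition, so each dose traces back to its own stock.

**Question 1. When would the amount of calcitriol used greatly overstate the dose?**

It does so when calcitriol is dried into a DSPC and cholesterol film and carried through extrusion and dialysis. Only about 2% remains, with either surface charge, against about 60% with unsaturated DOPC. These values rest on limited evidence, so such preparations need a chromatographic drug assay.

**Question 2. Could that loss have happened here?**

It could not. Her liposomes contain DSPC, but the calcitriol went straight from its ethanol stock into the wells and never entered the extruder or dialysis bag. She needs neither a retention correction nor a different lipid.

**Question 3. What should she report?**

The ordinary dilution calculation applies. Multiplying 1,250 µM by 2 µL and dividing by 1,000 µL gives 2.5 µM. She should report 2.5 µM calcitriol, added as free drug, with 0.2% ethanol.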